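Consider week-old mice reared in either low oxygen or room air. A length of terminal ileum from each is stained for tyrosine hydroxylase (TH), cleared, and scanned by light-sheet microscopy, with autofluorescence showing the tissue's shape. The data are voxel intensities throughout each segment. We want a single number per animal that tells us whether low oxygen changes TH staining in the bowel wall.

Let the outer muscle with its myenteric plexus contribute signal M in volume U, and the submucosa with its plexus contribute S in volume V. The desired mean is (M + S)/(U + V).

Dissection can peel off a fraction f of the outer layer and leave mesenteric bundles contributing B in volume W. Assuming a roughly uniform outer layer, an ordinary wall outline yields:

Mean = [(1 − f)M + S + B]/[(1 − f)U + V + W].

Peeling reduces total signal, and reduces the mean if the lost layer is brighter than the rest. Intense bundles raise it. Since f and B are unknown, we must choose a region where both vanish.

Peeling can be invisible by eye and barely evident in micrographs. To make f zero, reconstruct both channels as 3D surfaces, blinded to rearing, inspect all around for exposed submucosa, and accept only wall with both plexuses complete. To make B zero, view TH and remove bundles by their course from outside, since autofluorescence alone can miss them. Exclude mucosa and lumen, then divide summed original TH by the volume left.

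This argument does not establish how large either error is, so compare trimmed and untrimmed means. Signal also depends on TH per axon, so conclusions about density need fiber length too.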